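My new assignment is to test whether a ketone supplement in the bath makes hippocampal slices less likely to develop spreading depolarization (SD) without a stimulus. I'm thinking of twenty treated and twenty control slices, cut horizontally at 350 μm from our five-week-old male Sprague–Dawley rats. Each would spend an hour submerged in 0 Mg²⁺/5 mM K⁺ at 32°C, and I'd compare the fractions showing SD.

The natural first move is to run the controls with our usual animals and rig. But I can't detect prevention unless untreated slices regularly have SD. Young rat slices give little or none in this solution, even when perfused from above and below. About three quarters have seizure-like events, which would be useful if my question were about epileptiform activity. As it stands, I could end up comparing zero with zero.

C57BL/6 mice of three to five weeks solve half of that problem, and the chamber solves the rest. Out of twenty mouse controls, I should expect about sixteen with SD if solution flows on both sides, but only about four if it just runs over the top. Four leaves very little room to see a reduction.

I need to interleave treated and control slices from several animals and record DC in CA3 for all sixty minutes, since onset is unpredictable. Only slowly recovering negative shifts of a few millivolts will count.

I'll order mice, fit a dual-flow chamber, and redo the power calculation around a control rate of 80%.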